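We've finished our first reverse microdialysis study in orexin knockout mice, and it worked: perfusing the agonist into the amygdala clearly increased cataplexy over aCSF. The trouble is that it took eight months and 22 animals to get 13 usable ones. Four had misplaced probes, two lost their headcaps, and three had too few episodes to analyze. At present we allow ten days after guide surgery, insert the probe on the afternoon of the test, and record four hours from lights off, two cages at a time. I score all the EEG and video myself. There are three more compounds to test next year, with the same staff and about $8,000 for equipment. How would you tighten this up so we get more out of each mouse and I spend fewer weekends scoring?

I'd test all three compounds within each mouse, record four cages at once, and score only candidate episodes flagged by software.

- Screen before surgery. Record two or three nights of video with wheels and set a minimum, perhaps three arrests in four hours. Keep low counts after enrollment, since they are informative when a drug increases cataplexy. Save chocolate for compounds expected to suppress it.

- Use a counterbalanced crossover. Aim for aCSF plus three compounds, at least 48 hours apart if clearance allows. Insert the probe the day before the first test so disturbance subsides. Delivery can decline with gliosis, so pilot your known agonist on the first and last days in three mice. If its effect fades, limit each mouse to aCSF and one or two compounds.

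- Reduce surgical losses. Plot the four misses. A consistent offset calls for new coordinates, while scatter suggests skull leveling. Confirm with dye in two or three matched mice. For headcaps, use adhesive cement such as Metabond on dry, etched skull, and counterbalance the tether.

- Spend mainly on two more stations. I'd allow roughly $5,500 for swivels, preamplifiers and a multisyringe pump, $1,000 for infrared cameras and storage, and $1,500 for probes and cement. Get quotes first, since this assumes spare acquisition channels. Otherwise, add one station and stagger cohorts.

- Let your existing scores do the work. Train a scorer such as AccuSleep, then flag REM-like periods following at least 40 seconds of wakefulness and confirm them on video, blind to treatment. Check for missed episodes in held-out mice under both drug and aCSF, and keep fully scoring about 10% of files. A simple low EMG and high theta filter is a reasonable fallback.

Keep the ten-day recovery, using its last few days for tether habituation, and the four-hour window that already worked. Start on the scoring now, because it needs no new animals and should free the most weekends.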